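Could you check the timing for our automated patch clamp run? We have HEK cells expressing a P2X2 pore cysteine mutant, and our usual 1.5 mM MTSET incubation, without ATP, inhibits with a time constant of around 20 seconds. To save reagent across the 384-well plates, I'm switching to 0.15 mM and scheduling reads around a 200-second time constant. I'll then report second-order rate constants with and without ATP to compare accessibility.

Give one plate to a dilution series before fixing that schedule. Your 200 seconds assumes that rate is proportional to concentration. At 1.5 mM, however, the reagent may already be bound and waiting for a slow movement to uncover the cysteine. A tenfold dilution could then leave you nearer 40 seconds, and your reads would miss most of the decay.

1. Assign wells to 1.5, 0.5, 0.15 and 0.05 mM fresh MTSET at fixed pH, with and without ATP. Include early reads and reagent-free wells for rundown.
2. Measure inhibition after washout, extending exposure until it plateaus.
3. For each state, regress τ on 1/C with a free intercept. Since τ ≈ τmin × (1 + K/C), the intercept is the shortest attainable time constant, and slope over intercept gives K, the concentration for half the maximal rate.
4. Schedule four to five fitted time constants of exposure.

Evidence for this ceiling is limited, and a negligible intercept would vindicate your scaling. Report second-order constants only where rates track concentration. Confirm that the ratio between states survives further dilution, then compare it with the change in open probability.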